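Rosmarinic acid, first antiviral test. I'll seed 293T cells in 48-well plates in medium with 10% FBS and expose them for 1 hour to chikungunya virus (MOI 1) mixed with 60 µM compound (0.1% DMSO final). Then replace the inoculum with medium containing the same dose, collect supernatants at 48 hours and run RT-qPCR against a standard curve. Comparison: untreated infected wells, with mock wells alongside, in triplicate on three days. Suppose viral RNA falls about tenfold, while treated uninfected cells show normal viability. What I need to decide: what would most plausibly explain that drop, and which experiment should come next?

Let's list what treated wells receive that the comparison wells don't, starting with DMSO. The comparison is untreated, so any solvent effect gets credited to the compound. But DMSO would have to remove 90% of viral output, and 0.1% is well below the percent-level concentrations at which it usually disturbs membranes and cell growth appreciably. We can match the vehicle next time, but it is an implausible explanation for this drop.

Then we follow rosmarinic acid into the harvested supernatant. Polyphenols can inhibit reverse transcriptase and polymerase, and a clean standard curve wouldn't reveal that. However, we would need a delay of about 3.3 cycles, and ordinary RNA extraction should remove nearly all of a small, soluble compound starting at 60 µM. This becomes a serious candidate only if we amplify unextracted supernatant.

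What else does the compound touch? It meets the virions in the inoculum, and its catechol groups can bind proteins or oxidise to reactive quinones, so it could damage particles directly. Serum proteins should buffer much of that wherever FBS is present. Also, at MOI 1 with 48 hours for a fast virus to spread, a modest hit to the inoculum alone would largely be made up. A lasting tenfold gap fits better with continued inhibition over successive rounds. Particle damage could contribute, but it would still be antiviral activity, and normal viability argues against simply having poisoned the producer cells.

So we would most plausibly be seeing a real reduction in virus production caused by rosmarinic acid, with the affected stage still unknown. Next we should run a time-of-addition experiment, giving compound to cells only before infection, only during the inoculation hour, or only afterwards, alongside full-time treatment and matched DMSO. We would wash off the inoculum, harvest after roughly one cycle (8-12 hours) and measure infectious titre as well as RNA. An arm with virus preincubated with compound, then diluted to an inactive dose, would separate direct inactivation from an entry block.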